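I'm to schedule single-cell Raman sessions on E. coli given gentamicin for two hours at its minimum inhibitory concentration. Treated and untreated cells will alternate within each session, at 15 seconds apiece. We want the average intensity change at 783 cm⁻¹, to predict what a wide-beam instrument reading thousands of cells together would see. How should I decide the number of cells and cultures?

Laser drift is the obvious worry, but alternating the groups exposes both to it equally.

I will be reducing many individuals to one number, and if they move in contrary directions, that number understates them all. A receptor that both raises and lowers the same messenger can look idle in this way. At this dose, some susceptible cells gain nucleic-acid intensity, some lose it and some stay put. To call susceptibility, I'd need to classify control-subtracted cells with a nonlinear model and take a vote.

But cancellation misleads only if I draw conclusions about the cells from their mean. The wide beam will add their signals together too, so any cancellation belongs in my prediction.

I'll average as usual. I'll pilot three independent cultures, choosing cells at random, estimate the variation within and between cultures, and book enough sessions to get the precision we need on the mean difference.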